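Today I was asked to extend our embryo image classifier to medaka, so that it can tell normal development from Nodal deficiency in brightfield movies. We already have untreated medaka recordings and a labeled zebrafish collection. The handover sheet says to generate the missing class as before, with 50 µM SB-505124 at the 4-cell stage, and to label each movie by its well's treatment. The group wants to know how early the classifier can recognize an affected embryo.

My detection time will only mean something if the training movies show Nodal loss. Medaka reportedly disintegrate when they meet this drug before the blastula stage. If I follow the sheet, I could train a detector of dying embryos and mistake its quick calls for early recognition.

So I need to fix the treatment first. I will raise the eggs in their chorions, without drug, at 28 °C until they look like blastulae (stages 10–11, around 6–8 hours), leaving out stragglers. Before gastrulation, I will add 7.5 µM, or 0.75 µL of 10 mM stock per mL, and keep it there. Siblings get solvent. I will record both every 5 minutes from about 8 to 45 hours.

I will label movies by outcome, looking for intact embryos with lost somites, severe central nervous system defects and often cyclopia. Disintegration gets its own label. Defects are hard to see before late segmentation, so I should inspect any much earlier calls.

These conditions have narrow support, so I will check survival and phenotype on one plate before scaling up.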